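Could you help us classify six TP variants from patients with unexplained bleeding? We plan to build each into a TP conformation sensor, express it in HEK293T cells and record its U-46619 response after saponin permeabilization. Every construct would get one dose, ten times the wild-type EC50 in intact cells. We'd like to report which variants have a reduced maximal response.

First establish that your dose gives a maximum. Permeabilization lowers agonist potency at TP, and that dose may give even wild type only about half its full response. A variant that merely needs more agonist could then appear to have a lower ceiling. Not every lab sees the same loss, so test wild type in your hands.

Prepare intact and permeabilized cells with the same buffer, albumin and instrument. Apply your planned dose, follow with saturating U-46619, and divide the first response by the second. Trust the comparison if intact cells reach about 90% or more and further agonist raises neither signal.

If both reach that level, your wild-type range stands. If the permeabilized trace is almost flat, examine raw baselines, since extra ligand won't revive an unresponsive sensor. If it responds but falls short, provisionally allow for an EC50 five to ten times higher, and cover 0.3 to 1,000 times the intact value. The variants may not shift equally, so fit each one and classify it by its plateau and EC50 against permeabilized wild type.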